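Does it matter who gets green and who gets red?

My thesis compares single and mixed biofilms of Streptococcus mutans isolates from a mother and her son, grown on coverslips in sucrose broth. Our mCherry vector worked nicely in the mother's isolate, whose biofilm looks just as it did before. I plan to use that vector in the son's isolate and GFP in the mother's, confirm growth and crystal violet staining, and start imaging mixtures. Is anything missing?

Yes, you need both colors in both isolates. An mCherry construct that leaves the mother's isolate unchanged could still aggregate the son's, even with normal growth and staining. This is thinly documented, so test your own strains.

Grow all four individually alongside the unlabeled parents. With a common counterstain, image at least five sites each in three independent experiments. Compare form, coverage, aggregate size and thickness, and mix only strains that match their parents within replicate variation. If red alters only the son's isolate, make his green and hers red.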